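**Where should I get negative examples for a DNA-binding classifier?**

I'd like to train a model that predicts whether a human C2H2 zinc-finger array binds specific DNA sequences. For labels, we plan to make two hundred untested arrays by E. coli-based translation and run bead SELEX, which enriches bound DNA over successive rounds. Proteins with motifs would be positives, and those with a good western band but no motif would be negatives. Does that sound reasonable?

**Best answer**

Your model would learn to call real binders inactive. In bead SELEX, fewer than a fifth of human C2H2 arrays give motifs after E. coli-based translation, versus around half from wheat germ extract, and failures often blot well. The protein source is the leading explanation, though it isn't proven.

If your pipeline is established, first compare both sources on a dozen known binders with identical fusions, beads and washes, switching if wheat germ clearly wins. Otherwise, begin with wheat germ and retry blanks in HEK293 lysate. Train with reproducible motifs as positives, and leave all remaining failures unlabeled.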